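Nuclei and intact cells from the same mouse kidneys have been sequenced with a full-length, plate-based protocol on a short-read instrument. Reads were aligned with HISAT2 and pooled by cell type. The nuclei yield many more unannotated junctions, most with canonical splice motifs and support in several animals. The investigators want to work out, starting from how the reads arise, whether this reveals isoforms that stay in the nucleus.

Nuclei are rich in introns, and introns are rich in repeats. An unspliced repeat read carrying a mismatch may align better when split between nearby copies. Those copies exist in every mouse, so invented junctions recur, often with convincing motifs and overhangs.

This mechanism predicts similar, multicopy flanks. Before counting, run EASTR, which aligns 100-base windows around the two splice sites and counts genomic hits for the matching segments. Remove flagged alignments, report flagged fractions for nuclei and cells, and recount. Only the remaining excess is a candidate for nuclear retention.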